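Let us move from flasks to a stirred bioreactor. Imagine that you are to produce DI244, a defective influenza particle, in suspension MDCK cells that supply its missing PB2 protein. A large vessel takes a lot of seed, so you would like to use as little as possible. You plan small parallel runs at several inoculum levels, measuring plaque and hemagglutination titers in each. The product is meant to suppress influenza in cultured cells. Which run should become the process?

The tempting answer is the smallest inoculum that still reaches full titer. With DI244 in these complementing cells, that rule selects a poor product. At 0.0001 plaque-forming units per cell, both titers look like those at 0.01, but there is much less DI RNA, and suppression is over tenfold weaker.

How could that be? One untested idea is that, with PB2 supplied by the cell, particles can do without the DI segment and still multiply. Poor copying or packaging over a longer run is another candidate. Either way, you need to measure what the product is meant to do.

First, run four vessels at multiplicities of 0.1, 0.01, 0.001 and 0.0001. Sample them over time, count plaques on complementing cells, and take each harvest at its own peak. Titers fall afterward, so a common harvest time would be unfair.

Second, put 125 microliters of each harvest on every million non-complementing cells. Use replicates, and give the control cells medium alone.

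Third, add standard virus at a multiplicity of 0.01. Please underline that number. Challenge at 10 and the differences between your harvests disappear from view.

Fourth, collect the medium at 24 hours and count plaques on non-complementing cells, where defective particles form none. Divide the control count by the treated count, and you have fold suppression.

Could you skip all that and measure DI RNA? No. Production at 0.1 gives about as much of it as 0.01, yet suppresses less well and yields slightly lower titers. More seed is not always better, and RNA alone will not tell you so.

Plan your seed supply around 0.01. Its edge over 0.001 is uncertain, so let your assay decide whether that saving is available, and scale up the run that suppresses most strongly.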